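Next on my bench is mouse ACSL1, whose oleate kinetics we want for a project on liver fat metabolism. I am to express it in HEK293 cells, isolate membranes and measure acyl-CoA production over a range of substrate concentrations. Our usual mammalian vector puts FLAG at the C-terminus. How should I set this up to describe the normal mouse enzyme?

Human ACSL6 isoform 2 in E. coli membranes is roughly tenfold less active with a C-terminal S-tag than with N-terminal hexahistidine, though results differ between labs. Whether position or the particular tag matters is unsettled, so for FLAG, ACSL1 and mammalian cells, this is something to check. I will start with an N-terminal tag and a native C-terminus, then compare both tag positions with untagged enzyme, subtracting empty-vector rates and normalizing with one anti-ACSL antibody. I will use a fusion only if it matches clearly active untagged ACSL1, and otherwise report untagged kinetics.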